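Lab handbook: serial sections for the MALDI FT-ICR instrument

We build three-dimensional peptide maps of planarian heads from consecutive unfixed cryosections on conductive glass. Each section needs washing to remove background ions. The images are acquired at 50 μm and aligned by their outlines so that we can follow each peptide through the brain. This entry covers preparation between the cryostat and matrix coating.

1. Photograph each section, so that later damage is recognizable.
2. Wash in ice-cold 150 mM ammonium acetate for 10 s to remove background, then in pure isopropanol for 30 s to displace water.
3. **Transfer it wet into a critical point dryer, covered with isopropanol.** This matters most. Evaporation under nitrogen or in a desiccator creates capillary forces that can crack fragile sections and spoil alignment, whichever analyzer follows.
4. Admit bone-dry liquid CO₂ slowly for 90 s, then normally for 30 s. Purge for 4 min, or longer if needed, because leftover alcohol would evaporate from the tissue.
5. Stay above 1200 psi and 31 °C for 4 min, which eliminates the liquid–gas interface.
6. Bleed slowly to 550 psi, keeping the chamber warm to prevent condensation, then vent.
7. Photograph again to find cracks or missing tissue before coating.

Support for this method is qualitative and comes from planarians on silicon. Before committing a series, check adhesion, peptide signal and localization using spare sections on glass.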